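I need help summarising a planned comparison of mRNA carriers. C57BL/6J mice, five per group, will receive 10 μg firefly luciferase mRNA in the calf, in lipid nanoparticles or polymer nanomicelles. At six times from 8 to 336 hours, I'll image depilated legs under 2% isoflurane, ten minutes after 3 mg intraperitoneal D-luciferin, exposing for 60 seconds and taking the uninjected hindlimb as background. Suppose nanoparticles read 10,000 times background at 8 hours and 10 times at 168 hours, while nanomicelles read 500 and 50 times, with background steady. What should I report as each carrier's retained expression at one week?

I'll trace the signal from the injected mRNA, which enters cells, is translated and decays. Luciferase itself lasts only hours in cells, so light at one week mainly reflects recent translation. Some lipid nanoparticles can leave the calf and express in the liver, and I wonder whether that could contaminate the opposite leg's reading. A steady background while the injected signal falls a thousandfold argues against that, so I can compare the ratios across time.

Next, luciferin must travel from the peritoneum into muscle. Three milligrams is a conventional dose, and the delay and anaesthesia are fixed. Early inflammation could alter delivery, perhaps by roughly twofold, but it would need to distort the comparison a hundredfold to erase the difference in retention. Light lost in overlying tissue largely cancels when I compare each leg with itself.

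The remaining photons reach the camera, where a 60-second exposure could saturate on the bright early nanoparticle signal. Nothing given shows that it would, and the saturation flag would reveal it at once, allowing a shorter exposure. Clipping would also make nanoparticle retention look too high, so it could not create the nanomicelles' advantage.

Subtracting one background unit from each reading gives me 9 divided by 9,999 for nanoparticles and 49 divided by 499 for nanomicelles. Both late readings are comfortably above background.

I would report that, at one week, lipid nanoparticles retain about 0.1% and nanomicelles about 10% of their own 8-hour luciferase signal, roughly a hundredfold difference in fractional retention. I would name 8 hours as the reference, since it need not be either carrier's peak. Alongside that, I would state that nanoparticles give about twenty times more signal at 8 hours, whereas nanomicelles give about five times more at 168 hours.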